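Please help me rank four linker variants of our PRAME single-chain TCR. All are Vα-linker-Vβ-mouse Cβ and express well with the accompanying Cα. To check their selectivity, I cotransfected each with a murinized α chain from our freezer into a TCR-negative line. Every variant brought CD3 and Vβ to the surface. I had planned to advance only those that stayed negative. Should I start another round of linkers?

Rescreen these four first. An α with nowhere else to go rescues almost any construct of this design, and murinization strengthens the effect. Rank them by the mispairing left when competitors are present.

Use parental α and several unrelated human α chains. For each variant, measure its Vβ fluorescence alone (A), with Cα (B), and with α plus a full-length nonparental β of another Vβ family (C). Calculate (C − A)/(B − A). Lower is better, although this index is unvalidated and differences must exceed replicate noise. Ignore CD3, which ordinary αβ pairs also bring up.

Next, disable each variant with a CDR3α point mutation, confirming that with Cα it is displayed but multimer-negative. Binding recovered with parental α marks Vα replacement. With α, β and Cα together, you want little binding from the mutant and plenty from the original.

Check finalists in primary T cells, comparing mutant plus parental α against mutant plus Cα, since cell lines can miss residual replacement. If it persists, try a disulfide between Vα and the linker's C-terminal end.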